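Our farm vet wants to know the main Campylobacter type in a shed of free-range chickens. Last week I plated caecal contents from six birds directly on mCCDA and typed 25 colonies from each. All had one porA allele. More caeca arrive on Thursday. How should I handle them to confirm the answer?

Picks come only from growth that forms separate colonies, so they can all match while another abundant type grows on the same plate. Yours could even be a minority type, and extra picks cannot settle that.

On Thursday, mix each sample, freeze part and plate part. Sweep up all growth, including confluent areas. Extract DNA from the sweep and the bead-beaten frozen portion, then deeply sequence porA amplicons from both. Judge dominance from direct reads, allowing for PCR bias, and culturability from sweeps. Evidence across farms is limited, so compare both with your picks.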